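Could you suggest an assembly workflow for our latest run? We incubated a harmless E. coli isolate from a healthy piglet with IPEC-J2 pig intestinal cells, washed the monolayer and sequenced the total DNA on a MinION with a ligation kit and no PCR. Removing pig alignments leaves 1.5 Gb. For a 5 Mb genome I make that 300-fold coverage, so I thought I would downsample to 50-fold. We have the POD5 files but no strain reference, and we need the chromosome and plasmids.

Please hold off on downsampling. Much of that 1.5 Gb could be pig repeats or poor reads. A random sixth might contain too little E. coli to assemble, while using everything risks false plasmids and a knotted graph.

1. Rerun basecalling with 6-methyladenine detection, carrying the MM and ML tags through pig alignment. E. coli normally methylates adenines at Dam sites, whereas pigs do not.
2. Identify those sites directly in each read. Call them positive above probability 0.8 and negative below 0.2.
3. Retain non-pig reads having at least three calls, half or more positive. Treat this as a first guess, and move the cutoff into the valley below the methylated peak, where pig reads rarely qualify.
4. Divide retained bases by 5 Mb. Use that coverage to decide on downsampling, then assemble.
5. Confirm that dam is present and that plasmids are methylated and unlike pig repeats. Pursue missing small plasmids in discarded reads and by PCR.

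This has had little validation, so assemble the full remainder and a size-matched random sample for comparison.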